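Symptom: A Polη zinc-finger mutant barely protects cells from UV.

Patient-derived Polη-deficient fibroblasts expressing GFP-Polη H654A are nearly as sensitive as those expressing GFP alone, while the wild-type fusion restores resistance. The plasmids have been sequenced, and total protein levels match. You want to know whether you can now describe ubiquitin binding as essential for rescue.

Possible cause: A damaged UBZ can be more harmful than an absent one. Point mutants may accumulate poorly on chromatin, while a nuclear-targeted truncation gets there and rescues considerably. The reason is unproven and the effect may vary by substitution, so test your allele.

Action:

1. Express residues 1–511 with a C-terminal nuclear localization signal. Include a full-length PIP2 mutant to control for the missing PCNA-binding box.
2. With and without UV, extract all lines with mild detergent and digest the pellets with micrococcal nuclease. Blot whole-cell, soluble, chromatin and insoluble samples. GFP foci cannot replace this step.
3. Find the dose giving 37% survival in expression-matched stable pools. Estimate the UBZ share as (PIP2 mutant − truncation)/(wild type − vector).
4. Check redundancy by mutating all remaining PIP boxes in both full-length and truncated Polη. Worse rescue by the shorter protein supports a UBZ contribution.

Decision: If H654A is depleted from chromatin and underperforms the truncation, do not blame that gap on ubiquitin binding. Expect a partial requirement, and note that the truncation also loses other binding and regulatory sites.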